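When does one band mean one thing? People selecting self-cleaving DNA cut the shortened product out of a gel. But carried-over salt lets some intact, guanine-rich strands fold tightly and run to that very spot. Activity reads high, and strands that cut nothing can take over.

People purifying bacterial viruses trust a single density band and uniform electron micrographs. Two phages of similar density and shape pass both tests, and it takes sequencing to count them. In both fields, the sorting property is shared by things the experimenter needs to tell apart.

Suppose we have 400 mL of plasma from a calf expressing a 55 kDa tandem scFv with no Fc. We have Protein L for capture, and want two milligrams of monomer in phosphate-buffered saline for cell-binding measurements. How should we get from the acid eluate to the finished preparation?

You would naturally collect the right size, as they collect the right band. Our counterpart of the folded strand, or the second phage, is a bovine kappa-chain species near 50 kDa. It follows monomer through size exclusion, so we would overstate purity and understate binding per milligram. And desalting won't make it vanish, because it is a different protein.

Protein L is said to ignore bovine immunoglobulins, yet these eluates can hold kappa chains, whole IgG and albumin–product complexes. So exchange into saline at pH 7.2 and pass everything over Protein G. Keep the flow-through! Most IgG sticks, while our fragment has no Fc to hold it. Now run Superdex 200, avoiding the early fractions, where albumin concentrates. Finally, compare reduced and nonreduced fractions on silver-stained gels. Kappa dimers should fall to 25 kDa while product stays at 55. Pool those with the least kappa.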